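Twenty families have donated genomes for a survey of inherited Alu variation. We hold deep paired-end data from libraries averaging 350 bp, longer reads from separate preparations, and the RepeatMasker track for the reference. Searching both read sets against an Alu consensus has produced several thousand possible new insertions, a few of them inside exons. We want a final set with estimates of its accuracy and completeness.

A read that matches an Alu consensus may come from any related sequence already in the genome. The filters follow from asking where those sequences lie and how far their influence reaches.

One source is 7SL RNA, the ancestor of Alu. Its genes and pseudogenes are classed as srpRNA, so the usual SINE/Alu selection omits them. Extract the annotations named 7SLRNA, extend them 200 bp each way, and remove every candidate inside, whatever supports it. Few calls will go, but true coding insertions are so rare that a few errors can distort your exon list.

The other source is reference Alus. An ordinary fragment can have one end in unique DNA and the other in an Alu. If its length is unusual, it looks discordant and suggests an insertion up to hundreds of bases away. The pad must therefore match the fragment, and one sized for breakpoint uncertainty is too small. Measure each library's lengths, start with an upper percentile, and exclude pair-only calls within that distance on either side of any Alu. Require surviving pair calls to have two or more fragments on each side.

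A split read locates the junction directly, without reference to fragment length. Exempt calls with long, uniquely anchored split reads from the wide mask, which covers much of the genome. If your split reads are short, validate some beside Alus first and retain a narrow mask if errors persist. Unrelated repeats need no mask.

These widths are only starting values. For each evidence type, plot call density against distance to each annotation class, pad until the excess vanishes, and count known insertions lost.

Finally, estimate false discovery by PCR on random calls from each method. Test exon calls separately, since random draws miss rare artifacts. Each method's sensitivity, s1 or s2, is the share of the other's validated calls it recovers. Combined sensitivity is 1 − (1 − s1)(1 − s2), which is optimistic if reads are shared.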